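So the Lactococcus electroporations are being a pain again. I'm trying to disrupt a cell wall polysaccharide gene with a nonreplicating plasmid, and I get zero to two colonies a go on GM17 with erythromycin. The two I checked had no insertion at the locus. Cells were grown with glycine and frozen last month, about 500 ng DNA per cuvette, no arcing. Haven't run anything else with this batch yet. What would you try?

I'd test the batch first with 10 to 50 ng of a replicating erythromycin plasmid, alongside a no-DNA control. Low competence is the likeliest problem, because integration is rare enough that you want around a million transformants per microgram or better. Your few colonies may just be background.

If efficiency is low, make fresh cells in GM17 with 0.5 M sucrose and 1 to 2% glycine, harvest at an OD600 of about 0.3 to 0.5, and wash in ice-cold 0.5 M sucrose with 10% glycerol. Use 1 to 3 micrograms of desalted DNA, recover for two hours at 30 °C in GM17 with sucrose, 20 mM MgCl2 and 2 mM CaCl2, and plate everything on 2 to 5 micrograms per ml erythromycin.

If efficiency is good, look at the homology. Aim for an internal fragment of 800 to 1,000 bp amplified from your own strain, since these clusters vary considerably. Try a known dispensable locus in parallel. If only that works, your gene or a downstream one may be essential, as several in the rhamnan pathway are, and I'd switch to CRISPRi.

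Otherwise, my fallback is a temperature-sensitive vector such as pG+host, which separates transformation from integration. Establish it at 28 to 30 °C, then select at 37 °C. Keep sucrose in the plates and wait three or four days, because wall mutants can be slow.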